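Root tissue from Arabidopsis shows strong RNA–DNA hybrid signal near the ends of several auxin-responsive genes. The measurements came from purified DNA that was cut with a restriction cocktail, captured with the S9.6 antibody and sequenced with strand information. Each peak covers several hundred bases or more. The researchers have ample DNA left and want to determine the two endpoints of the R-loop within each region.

The antibody recovers whole fragments, including any duplex attached to a hybrid. For an uncut R-loop on a restriction fragment, it follows that:

captured length = left flank + hybrid + right flank.

Restriction sites set the flanks, so deeper sequencing cannot remove them. Fragment ends report R-loop ends only when both flanks approach zero.

This gives the first requirement: the enzyme must recognize structure, removing the displaced strand and cutting at the junctions. Capture imposes a second: the hybrid must survive digestion.

Mung bean nuclease satisfies both. S1 seems attractive on the first count because it cuts opposite nicks, but cutting readily does not guarantee cutting in the right place. At matching doses it yields displaced endpoints and less faithful strand-specific profiles, and the displacement occurs even in brief digests. Its cause and general size are unsettled, and other S1 conditions might do better.

The procedure follows from these requirements.

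1. To create informative ends, incubate DNA with 5 U of mung bean nuclease in 100 µl overnight at 37 °C. This assumes TaKaRa enzyme. With another source or DNA load, titrate until edges sharpen while known peaks persist.
2. To remove the enzyme, extract with phenol-chloroform.
3. To obtain sequenceable pieces, sonicate to about 250 bp.
4. To select hybrids and retain strand identity, immunoprecipitate with S9.6 and sequence a single-stranded DNA library.
5. Because junction cuts recur while sonication breaks scatter, assign endpoints to read-start pileups.

The reasoning makes three testable predictions. RNase H pretreatment should eliminate signal. Peaks should match a parallel restriction library in locus and strand, but generally be narrower, with far fewer edges within 5 bp of restriction sites. Finally, 10 ng of synthetic half R-loop, digested with 20 U for ten minutes at 37 °C, captured and sequenced, should give reads starting at its known junction.

That last check matters because support for near-base accuracy is limited. Genomic endpoints still average over cells and depend on S9.6.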